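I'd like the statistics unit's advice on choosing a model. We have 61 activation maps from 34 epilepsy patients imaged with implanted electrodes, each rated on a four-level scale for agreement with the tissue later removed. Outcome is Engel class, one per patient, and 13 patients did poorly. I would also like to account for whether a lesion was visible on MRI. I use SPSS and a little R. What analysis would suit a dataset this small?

I'd use Firth's penalised logistic regression with one row per patient, since maps from the same person share an outcome. Model good versus poor outcome on concordance and MRI lesion status. Thirteen poor outcomes will barely support those two predictors, so add no others.

Compare full concordance (peak resected) with full discordance (no cluster resected), tabulating the partial levels separately. This costs patients, but electrode dropout can make the important cluster look secondary, so the levels may not be ordered. That varies between centres, so check outcomes by level.

Choose each patient's map by a rule that ignores outcome, such as the commonest discharge type. In R, install logistf and run logistf(poor ~ concordance + lesion, data = d). Report odds ratios with profile likelihood intervals, which will be wide.

Use a linear 1 to 4 score, each patient's mean rating or pooled categories only as sensitivity checks. Cross-tabulate first, and if some cells are nearly empty, compare the extremes with an exact Mantel-Haenszel test stratified by lesion.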